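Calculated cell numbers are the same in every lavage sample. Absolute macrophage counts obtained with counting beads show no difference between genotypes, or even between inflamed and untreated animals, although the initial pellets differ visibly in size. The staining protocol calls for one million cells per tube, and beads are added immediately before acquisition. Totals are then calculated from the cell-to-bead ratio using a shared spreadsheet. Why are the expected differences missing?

Most likely the differences are being removed when you take one million cells per tube. Beads added afterward count only what is in that tube, so every sample comes back near one million unless the spreadsheet corrects for the fraction of lavage used.

To confirm, check whether the calculated totals sit at or somewhat below one million, allowing for wash losses. If they don't, work one large and one small pellet through by hand, looking for a fixed cell reference or pasted value in the spreadsheet. Red cells can also enlarge a pellet, but wouldn't explain identical totals.

You can rescue the data if the original counts were recorded. Multiply each lavage's total live count by the macrophage fraction of live cells. The volume taken for staining also works, if you know the total suspension volume. Without either, only the percentages are usable.

Next time, record the recovered volume and take a fixed aliquot, say 100 µL, before adjusting cell numbers. Add CD45 antibody, viability dye and beads without washing, vortex the beads well, and collect at least 1,000 bead events. Total leukocytes equal cell events divided by bead events, multiplied by beads added, multiplied by lavage volume over aliquot volume. Apply the macrophage fraction from your full panel, and compare inflamed with untreated totals as your check.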